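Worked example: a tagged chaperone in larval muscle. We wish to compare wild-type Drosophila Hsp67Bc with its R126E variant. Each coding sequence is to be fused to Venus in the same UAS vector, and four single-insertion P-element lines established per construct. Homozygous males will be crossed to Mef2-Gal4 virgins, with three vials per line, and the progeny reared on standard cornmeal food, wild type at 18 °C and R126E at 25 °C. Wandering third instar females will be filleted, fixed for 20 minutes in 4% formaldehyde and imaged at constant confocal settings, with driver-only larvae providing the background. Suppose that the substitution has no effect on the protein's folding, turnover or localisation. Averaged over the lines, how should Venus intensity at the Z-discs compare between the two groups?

With folding, turnover and localisation unchanged, we might expect equal Z-disc intensities. Insertion site could upset this, since P-elements express differently in different positions, but it favours neither construct, and averaging four lines reduces the scatter. Rearing temperature, however, differs systematically between the groups. Gal4-driven expression is considerably stronger at 25 °C than at 18 °C, so every R126E line gets a boost that neither averaging nor background subtraction removes. Slower development in the cold allows longer for accumulation, but is unlikely to make up the difference. R126E should therefore look brighter even though the substitution does nothing. To compare the proteins, rear both groups at the same temperature.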